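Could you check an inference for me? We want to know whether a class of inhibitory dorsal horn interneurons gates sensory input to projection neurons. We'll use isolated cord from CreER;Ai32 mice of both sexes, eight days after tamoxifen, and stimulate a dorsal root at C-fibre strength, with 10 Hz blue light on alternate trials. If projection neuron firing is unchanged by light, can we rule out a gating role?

Your inference rests on a manipulation delivered through a newly expressed protein, with only its downstream consequence recorded. Such a protein can be visible well before there is enough to do its job, and a manipulation that never happened looks just like one that didn't matter.

Here channelrhodopsin must bring the interneurons to threshold. If it can't, they add no inhibition, and you could dismiss a real gate. In one inducible dorsal horn line, Ai32 supplies only about 10 pA a week after tamoxifen, and brief pulses produce no spikes. Useful responses take about three weeks, probably because the opsin is still accumulating. Your line may differ, but a negative result at day eight would rule out nothing.

Move the recordings to at least three weeks after induction. Then patch labelled interneurons and measure spike probability and jitter from rest at 0.1, 2 and 10 Hz, under your experimental light. Even with constitutive expression, some populations often fail at 2 Hz, so waiting alone won't validate your train. Test for gating at a rate that your cells demonstrably follow.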